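Dear colleague,

How do you know that a control is untreated? People who make human UDP-glucose dehydrogenase in bacteria get an enzyme that looks pure, yet carries a bacterial compound resembling its natural inhibitor. Their inhibitor-free assay is partly inhibited, however often they repeat it.

Botanists can aim a methylating enzyme at DNA introduced into a leaf and see no response, even when that DNA's activity depends on methylation. The leaf has probably done the job itself. Both hosts contribute what the investigator meant to control.

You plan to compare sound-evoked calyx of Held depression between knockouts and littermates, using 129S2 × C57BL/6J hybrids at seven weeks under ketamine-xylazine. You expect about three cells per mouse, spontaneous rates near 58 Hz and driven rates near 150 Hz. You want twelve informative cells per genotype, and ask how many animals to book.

Before dividing twelve by three, consider that your animals also supply the input you intend to add, which will blunt its effect. Their spontaneous spikes are the counterpart of the bacterial compound and the leaf's methylation. Hybrids show very little depression with sound, probably because their synapses never get to rest. Four mice per genotype could easily give you a false negative, and more would not widen the response.

The enzyme can be washed clean, but you must do as the botanists are advised to, and change hosts. Breed on pure C57BL/6J, where firing averages 20–26 Hz, and record at 30–60 days after a hearing check. Count cells below 20 Hz toward your twelve, and analyse the others separately. Since only a third to a half will qualify, allow 24–36 cells, or eight to twelve mice per genotype.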